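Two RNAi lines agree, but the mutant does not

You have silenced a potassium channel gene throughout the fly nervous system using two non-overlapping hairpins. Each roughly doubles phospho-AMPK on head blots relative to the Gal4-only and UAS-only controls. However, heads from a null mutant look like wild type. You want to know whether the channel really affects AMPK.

Suspect the act of expressing a hairpin, which can lift this signal two- to threefold regardless of target. Both lines would share that effect, while both controls would lack it.

Repeat the experiment with the same driver expressing a matched GFP hairpin, plus two or three hairpins unrelated to AMPK, using shared food and gels. Test each knockdown directly against GFP and report the ratio with its confidence interval. Values within the control hairpins' range give no support for a channel-specific role. This artifact is not widely characterized, so check its size by dividing GFP by Gal4-only.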